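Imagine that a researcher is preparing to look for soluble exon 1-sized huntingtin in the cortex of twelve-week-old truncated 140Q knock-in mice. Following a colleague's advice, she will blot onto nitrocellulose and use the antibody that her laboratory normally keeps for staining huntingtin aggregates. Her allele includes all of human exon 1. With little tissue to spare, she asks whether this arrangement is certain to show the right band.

It is the right starting design, but it is not certain, because outcomes differ across laboratories. The procedure follows from what a band requires.

First, soluble protein must be in the sample. It declines in striatum as aggregates accumulate, which favors young mice like hers. Whole lysate sonicated in RIPA and run on 4-12% Tris-glycine displays both forms.

Second, the protein must end up on the membrane. PVDF can lose this fragment, hence nitrocellulose.

Third, and most important, the antibody must report it. A long repeat would seem to guarantee a 1C2 signal, yet in these knock-ins the fragment escapes 1C2 and is detected by mEM48, the familiar aggregate stain. Masking by conformation is one unproven explanation, and greater sensitivity is another. Either leads to mEM48, at 1:50.

Finally, the signal must be identifiable. Migration changes with gel chemistry, and mouse IgG heavy chain shares the expected position near 50 kDa. She therefore needs a diluted repeat-matched exon 1 control and a wild-type lane.

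She should proceed, check duplicate lanes with 1C2, and accept the band that tracks the control and is missing from wild type.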